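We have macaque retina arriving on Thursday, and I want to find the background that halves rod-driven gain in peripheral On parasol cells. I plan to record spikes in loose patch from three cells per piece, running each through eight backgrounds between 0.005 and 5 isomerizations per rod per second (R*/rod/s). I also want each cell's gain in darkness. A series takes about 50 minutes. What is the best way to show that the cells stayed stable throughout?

Most people would repeat the dark flashes between backgrounds, but that confounds stability with light history. A nonlinearity reduces weak responses in darkness and appears less effective after exposure, without any meaningful bleaching. Healthy cells can then fail your check while declining cells pass.

Use 0.05 R*/rod/s as your recurring condition instead. It is a practical level with linear responses, though not a proven optimum. Record several flash strengths in darkness first, measure this reference immediately, and repeat it with an unchanged flash after each of the eight backgrounds. Wait for gain to level off, even if maintained firing is still moving. Remove stretches where reference gain stays shifted beyond its trial-to-trial uncertainty.

Your second and third cells will already have experienced the first cell's backgrounds, so mount a new piece whenever you need dark gain.

Compute gain as spikes above the preflash baseline divided by flash strength. Fit G = Gmax/(1 + I/I0) against background I to obtain the halving level, I0. Let Gmax vary, since dark gain falls slightly short of the peak.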